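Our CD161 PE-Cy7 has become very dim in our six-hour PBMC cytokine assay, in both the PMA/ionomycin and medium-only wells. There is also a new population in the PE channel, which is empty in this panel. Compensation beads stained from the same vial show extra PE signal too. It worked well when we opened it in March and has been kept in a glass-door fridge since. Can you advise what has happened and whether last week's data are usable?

Your PE-Cy7 has almost certainly degraded, most likely from light through the fridge door. As Cy7 is damaged, less energy transfers from PE, so the signal moves into the PE channel. Seeing this on beads points to the vial itself.

Replace it, titrate the new vial, and make fresh compensation controls. Running old and new vials side by side on beads should confirm the diagnosis. Store the replacement in an opaque box at 2 to 8°C, away from anywhere it could freeze. Stain in the dark, wash out fixative promptly, and acquire within a day.

Last week's data are probably partly usable. Because PE was empty, results that don't depend on CD161, such as cytokines in total CD4 or CD8 cells, should stand. Check neighboring channels, particularly PE-CF594 and PerCP-Cy5.5, for extra spillover, and recompensate with that day's single stains from the same vial if you have them.

I wouldn't report CD161 intensity, frequencies, or cytokines within CD161 gates, since compensation cannot restore lost separation. The PE population probably represents your CD161-bright cells and can give you a provisional look, but repeat the important samples. Before doing so, check the other tandems in that fridge, especially APC-Cy7.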